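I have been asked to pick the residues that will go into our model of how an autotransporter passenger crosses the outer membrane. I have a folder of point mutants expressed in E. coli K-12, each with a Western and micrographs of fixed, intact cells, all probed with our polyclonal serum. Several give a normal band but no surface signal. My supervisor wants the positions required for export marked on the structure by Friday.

I can't mark those positions yet. One substitution can apparently reshape an exported passenger enough to hide its epitopes, while the denatured protein still blots normally. Our model would then include residues irrelevant to export. Nobody knows how often this happens, so I'll check each dark mutant. I'll shave intact, unfixed cells with proteinase K, blot to see whether the passenger disappears while a periplasmic control survives, and stain a tag placed away from the substitution. I'll mark only mutants that resist shaving until permeabilized, lack surface tag staining and shed nothing.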